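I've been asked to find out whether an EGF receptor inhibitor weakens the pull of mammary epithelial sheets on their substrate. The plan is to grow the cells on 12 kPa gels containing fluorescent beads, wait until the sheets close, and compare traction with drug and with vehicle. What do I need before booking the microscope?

Closed sheets alone can't support so broad an answer. In a ureteric bud line on 25 kPa gels, U0126-treated cells pull less than controls at about 80% confluence but more at 100%, where control traction is nearly threefold lower and treated traction is unchanged. Whether mammary cells do this with my drug is unsettled, so that is my first check.

I'll seed two densities and measure vehicle and drug at both coverages together, with equal culture time and exposure. Then I'll plot absolute traction, see which group changes, and report each coverage separately.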